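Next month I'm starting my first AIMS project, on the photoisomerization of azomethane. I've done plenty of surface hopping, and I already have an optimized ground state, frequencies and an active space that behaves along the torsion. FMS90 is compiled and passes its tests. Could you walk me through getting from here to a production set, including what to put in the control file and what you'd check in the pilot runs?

I'd run five pilots, then about 50 initial conditions. Check keyword spellings against your build's test inputs.

1. Optimize the twisted S1/S0 intersections, and test your active space along CNN bending and CN stretching, since hot azomethane can dissociate. Spot-check with multistate CASPT2.

2. Prepare Geometry.dat and Frequencies.dat for Wigner sampling, with standard Gaussian widths. Leave the methyl torsions unsampled, because harmonic displacements stretch their CH bonds.

3. In Control.dat, start with NumParticles=10, NumStates=2, InitState=2 (the ground state is 1), TimeStep=20, CoupTimeStep=5 and SimulationTime=20000. Times are atomic units, giving about 480 fs. Give every run its own seed.

4. Set CSThresh just above the background coupling in a trial run, checking whether your build uses the coupling norm or its velocity projection. Keep PopToSpawn at 0.01 or below and OMax between 0.4 and 0.6. In FMS90, OMax is both the minimum parent-child overlap and the maximum overlap with existing basis functions, so either extreme can reject useful spawns and slow the decay.

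5. In the pilots, look for classical energy conserved within a few hundredths of an eV, norm within 1%, stable orbitals and explicable failed spawns. Repeat two with half the steps, then a lower spawning threshold. Populations should agree within a few percent.

6. Freeze the settings and add initial conditions until bootstrap errors are acceptable. Unlike in surface hopping, weight cis/trans yields by basis function populations.

If spawning makes the cost unmanageable, stochastic-selection AIMS is the fallback.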